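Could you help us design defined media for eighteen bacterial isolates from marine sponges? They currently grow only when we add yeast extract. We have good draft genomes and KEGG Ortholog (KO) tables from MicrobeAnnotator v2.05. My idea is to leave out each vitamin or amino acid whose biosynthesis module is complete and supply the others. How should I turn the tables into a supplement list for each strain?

Correct the tables first, or you may omit a nutrient that a strain cannot make. Your annotator treats any match to a KOfam profile lacking a bit score threshold as a real gene function, which can hide a pathway gap.

1. Look up the thresholdless KOs in the database release you used, and strike them from every table. This matters most.
2. If a pathway needs one, score the profile against its founding sequences and reinstate only hits that reach their minimum. If you cannot, consider that pathway unassessed.
3. Recover divergent enzymes from unfiltered search output. An unannotated protein earns a KO only when all its hits with an e-value of 1e-5 or less and at least half the threshold score point to that KO.
4. Recompute completeness, taking the accepted hit with the smallest e-value per protein.
5. Supply the products of incomplete and unassessed pathways in your starting medium.

Recovered enzymes may act on related substrates, so test each planned omission through several transfers alongside a fully supplemented control.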